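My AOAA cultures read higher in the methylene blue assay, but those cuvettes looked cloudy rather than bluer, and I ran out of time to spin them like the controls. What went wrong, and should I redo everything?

The higher readings are most likely light scattering from cells and precipitated protein. Cloudiness adds to the absorbance at 670 nm just as blue dye does, and only your controls had it spun out. This run therefore can't tell you whether AOAA changed sulfide, but you only need to repeat that comparison, and you may be able to salvage some of it.

1. If you still have the reacted samples, spin both treated and control samples for 5 minutes at about 12,000 g, and read the supernatants together with the original standards. The color usually holds for a few hours in the dark. After a day or more, treat the result as a rough guide.
2. If you saved spectra, look for a peak near 665 to 670 nm. Methylene blue absorbs little by 800 nm, so a high baseline there indicates scattering. Avoid 750 nm as a reference, because the dye absorbs there in strong acid.
3. If you have only the single readings, repeat the AOAA cultures with fresh controls alongside. Subtracting the culture OD won't work, because the acid reagents change the turbidity.

Check also when the controls were spun. If it was before adding the color reagents, they may read falsely low, because zinc-trapped sulfide goes down with the pellet and free H₂S escapes during handling.

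For the repeat, mix each sample straight into zinc acetate, at about 1% final. Add the diamine and ferric chloride reagents, cap immediately, and leave for 20 to 30 minutes in the dark. Then spin everything identically and read the clear supernatants, normalizing to culture density. Include medium plus AOAA as a blank, and a sulfide standard with and without AOAA to check for interference. If cloudiness survives spinning, spin longer and treat the standards the same way.

When time is short, stop after the zinc step. Trapped samples keep overnight, capped in the fridge, provided you resuspend them well before assaying.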